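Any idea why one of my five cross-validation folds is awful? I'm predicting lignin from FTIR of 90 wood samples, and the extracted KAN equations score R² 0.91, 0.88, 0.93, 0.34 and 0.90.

Most likely that fold's equation blows up on one or two samples, enough to wreck R² with only 18. Plot predicted against measured lignin for both the equation and its KAN before symbolic conversion.

If only the equation fails, repeat that fold about six times unchanged, scoring each equation against its KAN's predictions. Conversion in pykan can fail sporadically even with a fixed seed, so the fold itself may be fine. Drop functions like tan and 1/x, then refit the constants. If both miss the same samples, check for bad spectra, wrong reference values or a species absent from training. If RMSE matches the other folds, that fold just has a narrow lignin range, so stratify by lignin.

Apply any fix to all folds, repeat over several splits and seeds, and report pooled RMSE without discarding the bad fold or failed runs. If failures persist, a Chebyshev KAN avoids conversion, though PLS is usually steadier with 90 samples and still gives an equation.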